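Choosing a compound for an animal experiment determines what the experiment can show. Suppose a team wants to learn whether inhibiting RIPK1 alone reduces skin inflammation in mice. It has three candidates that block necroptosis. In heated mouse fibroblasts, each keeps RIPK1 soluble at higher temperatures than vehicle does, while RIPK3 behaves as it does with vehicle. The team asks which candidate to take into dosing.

The choice must wait, because any of the three could be a dual inhibitor. Even GSK′872, which binds and inhibits purified RIPK3, leaves the endogenous protein's melting curve overlapping with vehicle. Adding it as a cellular control would therefore not rescue the comparison. This behavior is unexplained and rests on limited blotting data, but it makes unchanged RIPK3 unsafe evidence of selectivity.

Make recombinant mouse RIPK3 kinase domain the first selection step. Melt 6–12 µg in 25 µl with SYPRO Orange, from 25 to 80 °C at 1 °C per minute. Dilute each candidate threefold from 30 µM, and include vehicle and 30 µM GSK′872. Fit each trace up to its peak with a Boltzmann sigmoid and subtract the vehicle midpoint. Next, measure ADP production using 10 nM enzyme and 10 µM ATP over four hours, taking 1 µM GSK′872 as complete inhibition.

Advance a candidate that neither shifts nor inhibits RIPK3 while the reference does both, then weigh exposure and tolerability. Otherwise, an effect of RIPK3 inhibition could be credited to RIPK1.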